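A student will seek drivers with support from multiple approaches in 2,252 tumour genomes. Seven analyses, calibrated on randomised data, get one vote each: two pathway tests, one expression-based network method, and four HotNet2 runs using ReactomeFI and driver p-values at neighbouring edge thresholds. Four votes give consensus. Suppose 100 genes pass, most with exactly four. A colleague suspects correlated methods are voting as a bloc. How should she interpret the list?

I start by counting how many different approaches are voting. Four of the seven votes come from one algorithm, using the same network and the same p-values, with only the edge threshold changed. Neighbouring thresholds cut the same diffusion result at slightly different levels, giving nested, heavily overlapping gene sets. Since consensus needs four votes, HotNet2 can pass a gene alone, while the other three analyses cannot pass one even when unanimous.

How much would that matter? The bloc would be harmless if its genes usually had outside support, but those genes would then tend to collect five or more votes. Most have exactly four. Mixed combinations could give that total, but they require the HotNet2 runs to split, which should happen mainly at subnetwork margins. The likeliest explanation is that most of these genes have four HotNet2 votes and nothing else.

I also wonder whether calibration rescues the scheme. It controls each analysis's false positives, but does not make their errors independent. A passenger drawn in by a strongly mutated neighbour will probably be drawn in all four times.

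Her colleague is very likely right. She should read the list as largely a HotNet2 result that is stable across nearby thresholds, which may contain real drivers but does not show support from multiple approaches. I would tabulate who voted for each gene, collapse HotNet2 to one vote, and require agreement from at least two of the three families: pathway, expression-based and HotNet2. Many current genes will probably drop out, and some previously excluded ones may enter.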